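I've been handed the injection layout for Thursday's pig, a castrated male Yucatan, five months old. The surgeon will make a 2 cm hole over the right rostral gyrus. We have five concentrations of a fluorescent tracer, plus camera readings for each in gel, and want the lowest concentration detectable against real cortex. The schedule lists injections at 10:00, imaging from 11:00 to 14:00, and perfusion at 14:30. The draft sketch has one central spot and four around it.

My first question is whether all five spots will be in view when the camera goes on. With this breed, age and location, I'd worry about the lateral one if we were coming back in a month or three. Over that time the skull thickens and remodels, the brain tilts relative to it, and lateral cortex can end up beneath the rim. That would call for keeping everything in the medial half.

But we finish imaging four hours after injecting, and the animal is perfused the same day. There is no growth interval, so an offset buys me nothing. Squeezing five spots into half the space would also risk the brightest bleeding into the faintest, which is the one I most need to read cleanly.

I'll keep the sketch. I'll nudge each spot off any vessels, check that the lens has a clear view, and leave some uninjected cortex for background. A photograph will record which concentration went where. If a spot is dark, I'll check delivery and then treat it as below detection.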